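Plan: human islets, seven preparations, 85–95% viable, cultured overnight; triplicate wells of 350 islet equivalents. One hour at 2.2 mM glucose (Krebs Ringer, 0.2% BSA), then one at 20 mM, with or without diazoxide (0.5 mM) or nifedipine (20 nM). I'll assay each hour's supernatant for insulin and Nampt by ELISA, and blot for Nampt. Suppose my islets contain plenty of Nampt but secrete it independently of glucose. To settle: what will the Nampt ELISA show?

The ELISA should show about the same amount of Nampt in the 2.2 mM and 20 mM supernatants, with no consistent effect of diazoxide or nifedipine. The ratio of second hour to first should sit near one across the seven preparations.

Release that is independent of glucose continues at its basal rate, and the two collections come from the same islets over equal times. Diazoxide holds ATP-sensitive potassium channels open and nifedipine blocks L-type calcium channels, so both act on the glucose-triggered pathway, which is contributing no Nampt. Plenty of Nampt inside the cells means a strong band in a lysate blot, but the amount in the buffer may still be low.

Could cells dying at 20 mM spill enough Nampt to look like stimulated secretion? With a large intracellular pool, a little lysis could register, but to produce a rise it would have to increase specifically in the second hour. Glucose injury to human islets develops over days, and one hour at 20 mM in buffer with albumin is a routine stimulus that they tolerate well. The 5–15% of cells that are already nonviable may contribute some background, but they are there from the start, and their leakage should, if anything, decline as the buffer is changed. That would make the second hour slightly lower. There is no good reason to expect a false glucose response from cell death.

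Insulin should behave differently in the same samples, rising roughly two- to severalfold at 20 mM, depending on the donor. Diazoxide should largely abolish that rise, while nifedipine at only 20 nM will probably reduce it partially.

I'll average the triplicates and compare the two hours within each preparation, giving seven paired observations. I expect a clear, drug-sensitive insulin response alongside flat Nampt release.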